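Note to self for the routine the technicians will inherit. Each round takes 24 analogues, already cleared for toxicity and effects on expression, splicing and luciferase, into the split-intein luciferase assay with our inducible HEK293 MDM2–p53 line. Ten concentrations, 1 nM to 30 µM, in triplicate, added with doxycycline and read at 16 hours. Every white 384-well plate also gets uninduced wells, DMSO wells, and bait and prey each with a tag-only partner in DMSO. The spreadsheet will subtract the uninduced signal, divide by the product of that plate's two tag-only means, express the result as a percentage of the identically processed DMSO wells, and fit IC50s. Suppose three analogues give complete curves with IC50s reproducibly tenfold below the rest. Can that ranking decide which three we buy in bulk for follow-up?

The division by the product of two tag-only means is the step that makes me hesitate, since multiplying two small, noisy signals gives an unstable denominator. But it is one constant for the whole plate, applied to compound and DMSO wells alike, so it cancels exactly when I take the percentage. Provided it is nonzero, I am left with ordinary background-subtracted percent of control. It corrects nothing, but it cannot move an IC50 or reorder the compounds.

That means I am relying on the analogues not suppressing the reporter by some other route, which tag-only wells in DMSO could never reveal. A splicing or luciferase inhibitor could give a beautiful, reproducible curve, as could something that lowered expression or killed cells. Those are exactly the effects for which these analogues have already been cleared, though, so running tag-only controls at every dose would largely repeat work I have.

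Splicing is irreversible, so could I be reading reporter that accumulated before inhibition began? The compounds go in with doxycycline and are present as the proteins are made, while the uninduced subtraction accounts for prior leak. Sixteen hours in cells does fold permeability and stability into the IC50. That would matter if I were claiming binding affinities, but for choosing compounds to follow up, cellular potency is a useful thing to select on.

The 720 compound wells need at least two plates, but each has its own DMSO reference, and a difference in overall brightness does not shift a midpoint. Ten concentrations from 1 nM to 30 µM, assuming even logarithmic spacing, are about threefold apart, so a tenfold advantage spans two dilution steps. Complete curves exclude an extrapolated fit, and reproducibility makes a lucky pick among 24 implausible.

I am confident the ranking is good enough for this decision. I will leave the routine as it is and buy those three.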